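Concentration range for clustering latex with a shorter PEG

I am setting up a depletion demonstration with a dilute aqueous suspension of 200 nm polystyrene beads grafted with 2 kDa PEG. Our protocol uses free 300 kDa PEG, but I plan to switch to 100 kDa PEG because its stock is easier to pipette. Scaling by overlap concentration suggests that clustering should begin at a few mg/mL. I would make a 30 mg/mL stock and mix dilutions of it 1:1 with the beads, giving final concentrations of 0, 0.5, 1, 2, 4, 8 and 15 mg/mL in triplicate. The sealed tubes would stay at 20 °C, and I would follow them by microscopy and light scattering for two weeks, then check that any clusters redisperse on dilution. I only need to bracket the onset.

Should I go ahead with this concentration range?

A 100 kDa PEG coil in water has a radius of gyration of roughly 15 to 18 nm, which puts overlap at around 7 to 12 mg/mL. For beads of 100 nm radius, a simple depletion estimate gives a contact attraction of about ten times the thermal energy at overlap, falling roughly in proportion to concentration below that. You would therefore expect well under one thermal unit to about one at your lowest concentrations, and several by 4 to 8 mg/mL. That agrees with your predicted onset.

The main question when shortening the polymer is whether the grafted layer starts to defeat the attraction. Short free chains can penetrate a brush, and a thick brush can soften the contact. Here, though, the free chains are fifty times longer than the grafts, and the layer should be only a few nanometres thick, well below the depletion range. It may shift the onset upwards somewhat, but 15 mg/mL leaves useful room for that. Bridging is also unlikely, since free PEG has little reason to stick to a PEG coat in water at 20 °C, far below its cloud point. Your dilution test will help distinguish reversible depletion from permanent aggregation.

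The highest concentration will be a few times more viscous than water. That slows encounters, but two weeks should be ample for beads this small. It also slows diffusion and could look like growth in dynamic light scattering, although your microscopy provides an independent check on whether clusters exist. Single beads should settle only about a millimetre over the whole run, and the polymer-free tubes will show any background settling or aggregation.

Your mixing arithmetic works, with the undiluted stock giving the 15 mg/mL point, and roughly twofold steps are fine for bracketing. I am fairly confident that the series will include both dispersed and clustered samples, so go ahead with the range as planned.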